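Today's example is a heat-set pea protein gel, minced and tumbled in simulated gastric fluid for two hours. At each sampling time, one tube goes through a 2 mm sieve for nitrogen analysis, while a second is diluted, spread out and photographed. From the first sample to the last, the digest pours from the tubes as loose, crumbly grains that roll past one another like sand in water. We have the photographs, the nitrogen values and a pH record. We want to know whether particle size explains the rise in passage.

Notice that the grains roll past one another as they leave the tube, at every sampling time. That tells us what the sieve receives, which is individual fragments, the same objects we photographed.

Why would we check? A sticky mince, such as an acidic whey gel, can form clumps that survive gentle tumbling. The sieve holds those clumps back, but diluting and spreading takes them apart before the camera sees them. The pictures then promise more passage than you get, and you have to photograph the undisturbed digest first. Our pea gel has no clumps to lose. Dilution simply reduces overlap, so we use the photographs we have.

First, calibrate each image against its scale bar, threshold it and measure the area of every fragment. Second, convert each area to an equivalent diameter, d = 2√(area/π). Third, add up the area in fragments larger than 2 mm and divide by the total particle area. We weight by area because a few large pieces can hold more protein than hundreds of specks.

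Fourth, calculate passage as 100 times the blank-corrected filtrate nitrogen, divided by the nitrogen initially in the gel. The blank accounts for nitrogen from the enzyme and fluid. Rinsing should be minimal and identical across tubes, and aliquots should be weighed promptly, since evaporation can push the answer above 100%.

Finally, plot passage and the oversized share against time. If size is the explanation, passage rises as that share falls. Expect agreement in trend only, because area is not mass and dissolved protein passes without appearing in a photograph. Keep the pH record beside the plot, since an upward drift slows pepsin and can explain a slow stretch. That is the ordinary analysis, and for this gel it is the right one.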